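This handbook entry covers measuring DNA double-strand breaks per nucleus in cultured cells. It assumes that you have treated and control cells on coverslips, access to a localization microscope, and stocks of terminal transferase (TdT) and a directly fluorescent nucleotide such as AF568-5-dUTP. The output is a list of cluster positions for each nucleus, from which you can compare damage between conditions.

Keep dye-dUTP in excess over natural dNTPs and label for about 12 hours. One-hour TUNEL recipes rich in natural nucleotides miss breaks, probably because TdT adds those nucleotides much faster and leaves some tails without dye.

1. Pre-extract, fix and wash the cells to remove soluble material and preserve the chromatin.
2. Make about 100 µL of mix per coverslip, with TdT buffer, 50 µM dye-dUTP, 10 µM total natural dNTPs and about 4 µL of kit TdT. This ratio improves each end's chance of receiving a fluorophore, which matters more than tail length.
3. Hold at 37 °C for 12 hours, since dye addition appears to be slow. Use a light-tight, thoroughly humidified chamber to prevent bleaching and drying.
4. Remove free dye with three PBS washes, then block for 30 minutes. Any click chemistry and immunostaining come afterwards.
5. On first use, vary time and dNTP concentration across identically damaged samples. Adopt conditions where background-subtracted counts level off and a no-TdT sample stays low. This is necessary because the recipe was tuned qualitatively in a single laboratory. Its detection efficiency is unknown, as is whether 10 µM originally meant each dNTP or whether omitting them helps.
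6. Test specificity, because TdT also extends other free 3′ ends. Overlap with Ku or MRE11 should rise after a break inducer (200 ng/mL neocarzinostatin, one hour), but should not after fork stalling (1 mM hydroxyurea, four hours).
7. Reposition one channel's clusters randomly within each nucleus about 20 times, since crowding creates accidental overlaps. Divide observed overlaps by the randomized mean, so that 1 is chance, and compare with untreated cells.

Scoring apoptosis does not require this long reaction. Do not assume that small analogues such as EdUTP or BrdUTP need it, and optimize again whenever you change dye.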